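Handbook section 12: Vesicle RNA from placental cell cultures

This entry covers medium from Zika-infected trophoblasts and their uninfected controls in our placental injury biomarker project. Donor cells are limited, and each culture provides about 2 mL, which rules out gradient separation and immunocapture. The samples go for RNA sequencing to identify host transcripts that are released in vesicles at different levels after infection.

Direct precipitation brings down virions, whose genomes take up reads and whose associated host RNA could pass for a biomarker. We rely on flavivirus particles coming apart under heat more readily than vesicles do. Steps 3 and 4 matter most and must be used together.

1. **Run a pilot.** The evidence comes from West Nile virus and may not transfer to Zika. Prepare pellets from untreated, heat-only and heat-plus-RNase portions. Assay each for plaques and by viral RT-PCR, because noninfectious material can still contain genomes. Proceed only if both tests are positive without treatment and negative after full treatment. Stay in normal containment until inactivation is demonstrated.
2. **Clarify for 1 hour at 5,000 × g and 4°C.** This removes cells and debris. Take uninfected controls through every step, or handling differences will look like biology.
3. **Bring the unheated medium to 1 U/mL RNase A.** The enzyme can then attack viral RNA as soon as it is exposed. Leave out detergent, which would open vesicles as well.
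4. **Keep it at 56°C for 1 hour.** Heat gives the enzyme access to the virions' contents. Without heat, the genomes stay protected, and without enzyme, traces reach the pellet.
5. **Centrifuge for 15 minutes at 3,000 × g and 4°C.** Save the supernatant, leaving denatured serum protein behind.
6. **Precipitate with ExoQuick-TC, following the supplier's instructions.** This gathers the surviving vesicles.
7. **Draw off all liquid and dissolve the pellet directly in strong denaturant.** Otherwise, carried-over RNase can destroy the freed cargo.
8. **Confirm that vesicles survived.** Look for intact particles near 100 nm by electron microscopy, blot for CD9, CD63 and Hsp70, and stain with an RNA-selective dye. Selective cargo loss is possible, so compare several host RNAs by RT-qPCR in treated and untreated controls. Some decrease may reflect digestion of external RNA.

Report the product as mixed vesicles. Do not assume their proteins remain active, or use them to decide whether untreated vesicles carry Zika RNA.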